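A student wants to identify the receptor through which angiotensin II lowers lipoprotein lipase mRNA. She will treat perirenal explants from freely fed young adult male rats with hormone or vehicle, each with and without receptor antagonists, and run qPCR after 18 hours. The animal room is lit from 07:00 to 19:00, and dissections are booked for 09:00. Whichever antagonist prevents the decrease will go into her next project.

**1. What must happen before she can compare antagonists?**

The hormone alone must lower the transcript, or there is nothing to block.

**2. Why might that fail despite free feeding?**

Responsiveness tracks phospholipase C β4, a signal relay whose abundance varies through the day. Fat collected at lights-on can be unresponsive, and her slot, just two hours later, is untested.

**3. What should she change?**

She should collect at 13:00, six hours into the light phase, without withdrawing food. Because support for this timing is limited, she should compare suppression in 07:00 and 13:00 tissue before testing antagonists.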